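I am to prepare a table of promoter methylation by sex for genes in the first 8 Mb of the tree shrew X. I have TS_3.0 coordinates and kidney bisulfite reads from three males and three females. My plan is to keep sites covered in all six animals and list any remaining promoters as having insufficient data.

Some of my "insufficient data" would really be absent DNA. TS_3.0 names no Y, yet females lack about 4.54–6.14 Mb of its X, which is probably misplaced Y.

Before filtering, I'll calculate windowed depth with zeros retained, scale each animal to its autosomes, and divide females by males. Around two fits X-specific sequence. Below about 0.3 is my opening criterion for candidate Y, though a higher value cannot rule Y out. I'll verify candidates with male-specific PCR and keep genes from misplaced blocks out of the X table.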